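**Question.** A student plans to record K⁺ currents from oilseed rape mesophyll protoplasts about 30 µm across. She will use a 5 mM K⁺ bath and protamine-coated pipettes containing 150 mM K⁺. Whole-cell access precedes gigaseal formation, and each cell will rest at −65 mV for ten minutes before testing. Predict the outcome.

**Model answer.** The longest exposure in this plan is the rest period, whose setting is borrowed from a different kind of recording. Resting is itself a treatment, and an unsuitable one can spoil a specimen before measurement starts.

Here that exposure is a negative voltage on an incompletely sealed cell. Arabidopsis leaf protoplasts in this state often develop a mounting inward current and are lost, for unknown reasons. She may likewise lose cells and wrongly blame her isolation, though one laboratory's experience in a related species justifies only suspicion.

In Arabidopsis, the remedy is to hold at a 0 mV command despite open K⁺ channels, and the current usually falls to a steady level within ten minutes. She should compare drift and survival at 0 and −65 mV in pilot cells. If zero does better, she should set it before contact, keep it throughout settling, and return there for 20–30 seconds between sweeps.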